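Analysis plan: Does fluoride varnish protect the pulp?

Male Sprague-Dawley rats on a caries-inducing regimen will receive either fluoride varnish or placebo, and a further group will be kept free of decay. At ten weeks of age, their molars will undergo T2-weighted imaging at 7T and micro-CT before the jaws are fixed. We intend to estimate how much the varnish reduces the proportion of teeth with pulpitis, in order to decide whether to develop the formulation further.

Bright horns alone will count neither for nor against pulpitis. Nearly every healthy molar at this age has them, so tallying them could hide real protection. We will establish lesion depth by micro-CT and compare identically acquired MRI with the decay-free group. Wider brightness beneath deep lesions and dark pulp around exposures will serve to locate inflammation. Because this practical reading has no established accuracy, it will remain a secondary outcome. The varnish decision will rest on pulpitis frequency and severity in CD43- and CD68-stained sections.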